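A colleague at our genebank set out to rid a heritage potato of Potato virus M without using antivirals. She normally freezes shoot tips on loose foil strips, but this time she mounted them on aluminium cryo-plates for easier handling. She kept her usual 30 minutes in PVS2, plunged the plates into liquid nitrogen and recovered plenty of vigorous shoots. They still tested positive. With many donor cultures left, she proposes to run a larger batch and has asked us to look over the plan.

A larger batch at this exposure will probably give her more infected plants. On plates as on foil, a treatment that protects the tip well is likely to save infected cells beside the meristem. She should prolong PVS2 treatment drastically, to the point where just 3–5% of tips form shoots after freezing.

Poor regrowth is not useful in itself. Cutting the exposure lowers it too, yet leaves the virus behind. Nor should she expect clean plants from merely doubling the time, or from a long exposure with the freezing omitted. We recommend these steps.

1. Excise 1 mm apical tips, and give them 24 hours in 0.3 M sucrose followed by 16 hours in 0.7 M.
2. Mount them and treat pilot plates with PVS2 at 22°C for 120, 135 or 150 minutes. The spacing is close because regrowth falls abruptly.
3. Keep the plates in liquid nitrogen for one hour. Rewarm them in 1.2 M sucrose preheated to 40°C, and let them stand for 20 minutes at room temperature.
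4. Rest the tips overnight on 0.6 M sucrose, then culture them on recovery medium, in the dark for the first week.
5. Select the time at which a few percent make organized shoots. Green tissue and callus do not count.
6. Treat more than ln(0.05)/ln(1−y) tips at that time, where y is the fraction regrowing multiplied by the fraction of those that are clean. Assuming 3% and one third, about 300 tips give a 95% chance of at least one clean plant.
7. Screen all regenerants by RT-qPCR at three months, and confirm negatives after three months under glass.

Support for this approach is slight, and the times were developed for foil. Her own pilot and virus tests must establish what works on plates.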